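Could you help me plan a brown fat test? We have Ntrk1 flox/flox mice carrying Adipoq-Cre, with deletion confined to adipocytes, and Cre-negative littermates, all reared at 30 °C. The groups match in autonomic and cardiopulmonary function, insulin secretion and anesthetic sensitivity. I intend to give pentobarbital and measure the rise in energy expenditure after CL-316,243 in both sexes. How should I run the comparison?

Your usual assay suits these mice. It can mislead when sympathetic nerves are lost throughout the body, as happens when Dbh-Cre deletes this same gene. Those animals can show a large deficit under pentobarbital despite brown fat that tests normal, so they need to be measured awake. Your deletion is confined to adipocytes, and the systemic functions that matter are normal. You can keep the benefit of recordings free from movement noise.

Use the same anesthetic regimen, chamber temperature and CL-316,243 dosing for both groups, and alternate genotypes across sessions and chambers. Record a stable baseline, inject, and calculate the rise over a window chosen beforehand. Look at the full curves so that you can tell a slower response from a smaller one. Analyze the rise by ANCOVA with genotype, sex and body weight, comparing genotypes within each sex.

Collect brown fat for depot mass and thermogenic proteins, and check isolated cells if you later want to claim an intrinsic brown adipocyte defect. Go ahead under pentobarbital as planned.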